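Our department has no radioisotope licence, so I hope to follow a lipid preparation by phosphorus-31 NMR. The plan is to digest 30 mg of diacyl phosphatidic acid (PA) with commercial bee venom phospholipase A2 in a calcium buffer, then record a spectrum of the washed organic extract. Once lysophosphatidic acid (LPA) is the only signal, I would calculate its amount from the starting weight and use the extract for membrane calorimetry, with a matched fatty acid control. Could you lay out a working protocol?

Phosphorus NMR shares a blind spot with a 32P tracer, in that neither detects a lipid without phosphate. If some of your material became monoglyceride, the liberated phosphate would wash away and you would still see one clean resonance. You would overestimate the LPA and put an extra lipid into your membranes that the control does not match. A product running as monoglyceride can occur with fluorescent ether-linked PA. It is unsettled for diacyl PA in a preparative calcium digest, so begin on a small scale.

1. Decide on the smallest proportion of monoglyceride that would matter for the calorimetry. If that is 1 mol% and you will spot extract from 100 nmol of PA, your standard should be 1 nmol.

2. Incubate two small portions of PA, one with enzyme and one without. Keep the calcium, temperature, time and enzyme-to-substrate ratio you intend for the full batch, and extract both identically.

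3. Apply both extracts and the monoglyceride standard to a single silica TLC plate. Develop it in hexane/diethyl ether/acetic acid at about 60:40:1. A phospholipid solvent would push the neutral lipids together near the front.

4. Stain with primuline and view under ultraviolet light. PA and LPA remain at the origin, and the standard must be distinct from them, so repeat with more ether if necessary. If the standard is invisible, increase all the loadings in proportion before trusting an empty lane.

5. Arrange to quantify the final product by isolating LPA from a measured aliquot and assaying its phosphate. Use that value in place of the one from the starting weight.

6. Let the pilot plate determine the workup. With no monoglyceride in either extract, run the full batch as intended. With monoglyceride in both, investigate the PA stock and your handling before committing the 30 mg. With monoglyceride in the enzyme tube alone, purify the LPA by preparative TLC, stain a sample again to confirm its removal, and assay the purified stock before loading the calorimeter.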